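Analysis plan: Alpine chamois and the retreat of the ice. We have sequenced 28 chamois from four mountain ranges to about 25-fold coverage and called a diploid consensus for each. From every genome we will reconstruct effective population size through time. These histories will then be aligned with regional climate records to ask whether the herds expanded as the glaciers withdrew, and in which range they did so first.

Such histories arise when PSMC converts the spacing of heterozygous sites into sizes for preset time intervals. Recent intervals hold little information, and one can balloon into what resembles a postglacial boom. Splitting the first interval cures this in some genomes but causes it in others, so a uniform setting could manufacture differences between ranges.

Before consulting the climate records, we will fit each animal with `-p` set to `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, changing nothing else. Each animal keeps the fit with the least extreme single-interval spike, or the unsplit fit if all are clean. We will check that older history agrees, bootstrap the chosen fits, and report our rule, choices and alternatives.

Only rises that span several intervals and survive this comparison will be matched to climate. Differences between ranges must also appear under a shared pattern. Because smoothness does not prove accuracy, we will cross-check with SMC++. We will exclude roughly the last thousand generations and note that doubling the assumed mutation rate halves every date.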